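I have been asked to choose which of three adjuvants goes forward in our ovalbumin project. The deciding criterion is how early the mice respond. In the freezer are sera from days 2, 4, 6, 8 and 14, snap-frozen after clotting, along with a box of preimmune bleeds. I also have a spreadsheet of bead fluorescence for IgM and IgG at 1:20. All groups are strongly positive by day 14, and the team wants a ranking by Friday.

My ranking will rest on faint early IgM, and that is what I trust least here. Snap-frozen serum keeps its complement, which probably shields bead-bound antibody from the detection reagent. Losing half to nine-tenths of the signal could hide early responders and blur the groups together, while day 14 still looks fine. Extra dilution might free up abundant IgG, but it is unlikely to reveal this IgM.

I need aliquots held at 56°C for 30 minutes, once, before dilution. Since experience elsewhere is inconsistent, I will compare them with untreated aliquots of early, peak and preimmune sera from 1:20 through 1:160. I am looking for a heated-to-unheated fluorescence ratio clearly greater than in preimmune serum, with antigen-free beads staying quiet.

If weak samples stand out better after heating, I will repeat every group that way, probably at 1:20. Each isotype gets a fresh threshold from about 25 equally heated preimmune sera, using their mean plus three standard deviations. Then I can assign first-positive days and rank. If heating gains nothing, the spreadsheet stands.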